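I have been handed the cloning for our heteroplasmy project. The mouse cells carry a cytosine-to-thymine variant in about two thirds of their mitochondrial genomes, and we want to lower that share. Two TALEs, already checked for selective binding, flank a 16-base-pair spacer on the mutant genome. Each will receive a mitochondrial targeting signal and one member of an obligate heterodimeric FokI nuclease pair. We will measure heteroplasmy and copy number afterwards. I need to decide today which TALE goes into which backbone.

Does the assignment need special thought? It would if I were building a cytosine editor split at G1333. There, orientation influences which strand gets deaminated, and I would put the C-terminal half on the TALE recognizing the strand opposite a central target cytosine.

But these backbones carry FokI. The dimer cuts both strands, and the broken genome is degraded, so I have no edited strand to favour. I just need one of each FokI partner. I will follow our usual left and right assignment, then measure heteroplasmy and copy number as planned.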